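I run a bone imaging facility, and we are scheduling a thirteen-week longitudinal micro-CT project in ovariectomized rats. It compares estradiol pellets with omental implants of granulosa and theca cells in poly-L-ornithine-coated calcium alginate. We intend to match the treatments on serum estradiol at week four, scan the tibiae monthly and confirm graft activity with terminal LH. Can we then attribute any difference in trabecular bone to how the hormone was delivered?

You can only do that if you know the estradiol exposure throughout, and a week-four match may not last. Output from these capsules can begin dropping at about six to nine weeks. LH and FSH may stay suppressed, progesterone level and the cells viable, so your terminal check could pass while a dose difference masquerades as a delivery effect. This happens in some laboratories and not in others, and nobody knows why.

Above all, add weekly estradiol measurements in every arm until the last scan, with progesterone and gonadotropins alongside. Interpret each animal's bone changes against its hormone curve, especially the slope after day 40. Include ovary-intact and empty-capsule animals as references.

If graft estradiol falls by itself, examine the gel before blaming luteinization. Calcification is a possible, unproven cause, so stain early and late explants with von Kossa.

Consider adding otherwise identical strontium-gelled implants, which on limited evidence may hold output steady. Pilot the concentration for integrity, viability and secretion. Give that arm its own empty strontium capsules, because strontium itself can affect bone.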